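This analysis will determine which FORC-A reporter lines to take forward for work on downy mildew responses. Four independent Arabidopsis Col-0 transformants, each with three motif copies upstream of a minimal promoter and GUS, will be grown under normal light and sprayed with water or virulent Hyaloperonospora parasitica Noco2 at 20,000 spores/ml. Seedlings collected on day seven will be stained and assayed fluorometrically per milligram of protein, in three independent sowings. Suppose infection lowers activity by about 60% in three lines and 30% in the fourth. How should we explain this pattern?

I picture a cotyledon cell in one of these seedlings. Within hours of spraying, spores germinate nearby, and over the following days hyphae grow between the cells and push in haustoria. Is my cell still alive on day seven? If infection killed it, GUS could fall without any promoter regulation. But Noco2 is an obligate biotroph and Col-0 is susceptible, so there is little hypersensitive death. The cell keeps its membrane intact and goes on feeding the pathogen through sporulation. Some yellowing is plausible, but a 60% loss would need extensive collapse, and dead cells would lose soluble protein too, partly cancelling the effect.

At harvest, my cell is ground up with its guest, so pathogen protein enters the denominator. To explain a 60% fall, that would have to make up 60% of the extract, which is implausible for hyphae among living, Rubisco-rich cells. It could contribute a little, and would matter more for the 30% line. Staining of infected cotyledons gives me a view independent of that denominator.

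I would therefore read the pattern as real downregulation of the FORC-A reporter during compatible infection under normal light. Four independent insertions agreeing in direction argue against a neighbouring gene driving the response, and the weaker fourth most likely reflects insertion position or copy number. I would take forward the three concordant lines, favouring single-locus lines with clear basal activity, and add a mutated-motif comparison when assigning the response to the motif sequence itself.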